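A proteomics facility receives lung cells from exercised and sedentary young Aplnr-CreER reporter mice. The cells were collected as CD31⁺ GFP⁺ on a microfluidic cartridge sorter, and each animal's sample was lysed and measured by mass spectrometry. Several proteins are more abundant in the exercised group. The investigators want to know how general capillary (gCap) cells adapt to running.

Lysis pools every collected cell. This driver labels gCap cells along with some arterial and venous endothelium, so, assuming similar protein content per cell, a protein's measured abundance is

M = (1 − f)g + fv,

where f is the non-capillary fraction, g is the abundance in gCap cells, and v is that in the others.

In tissue, f is roughly 0.04, large vessels included. Microscopy may miss the finest branches, and f after sorting is unmeasured. Suppose v = 100g. Then f = 0.04 gives M ≈ 5g, while f = 0.08 gives M ≈ 9g. The signal nearly doubles without any regulation. For a shared marker with v ≈ g, f cancels, which is why Gpihbp1, also expressed by labeled venules, cannot establish purity.

M therefore describes gCap-enriched endothelium, and attributing a change to g requires shrinking f. Try excluding CD157⁺ cells and retaining Kit-high cells, with fluorescence-minus-one controls. For vessel markers with g ≈ 0, M ≈ fv, so their depletion tracks success. Validate these candidate gates by assaying Slc6a2 and Gja5 RNA in parent, retained and rejected cells, then repeat the proteomics.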